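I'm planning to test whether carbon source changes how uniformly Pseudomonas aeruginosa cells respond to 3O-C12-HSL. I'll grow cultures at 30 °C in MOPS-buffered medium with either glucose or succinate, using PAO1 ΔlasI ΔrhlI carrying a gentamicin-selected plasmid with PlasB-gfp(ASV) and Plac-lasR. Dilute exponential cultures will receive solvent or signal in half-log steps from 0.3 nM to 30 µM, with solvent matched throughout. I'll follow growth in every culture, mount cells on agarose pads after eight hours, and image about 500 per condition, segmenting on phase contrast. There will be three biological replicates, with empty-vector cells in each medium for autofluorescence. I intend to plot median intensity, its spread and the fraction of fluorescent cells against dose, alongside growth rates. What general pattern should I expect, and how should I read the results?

You will most likely see a single population that brightens smoothly with dose and then plateaus in both media. Deleting lasI removes the feedback through signal synthesis, and supplying LasR from Plac largely uncouples the receptor from its native regulation, so there is little to sustain separate on and off states. Deleting rhlI also removes most of the Rhl contribution to lasB. I am fairly confident of that shape, but much less sure which carbon source will give the tighter response.

The fraction of fluorescent cells carries the greatest risk of misleading you. A single broad distribution sliding past a detection threshold produces intermediate fractions, even when every cell responds. If one medium simply makes cells dimmer, it will appear to contain more nonresponders. Spread has a related problem, since standard deviation usually grows with brightness, while relative spread becomes inflated near background.

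Succinate often supports faster growth, so the cultures may differ in reporter dilution, degradation and growth phase at eight hours. Your growth curves will show whether the comparison is between two exponential cultures or includes one that has slowed, in which case a difference cannot be assigned to carbon source alone. Plasmid loss is an unlikely explanation under gentamicin, although copy number will broaden both distributions. Medium-dependent autofluorescence is covered by your empty-vector cells, and phase segmentation keeps dark cells in the count.

Run it as planned, and judge uniformity by comparing relative spread at matched median intensity, well above background, using the three cultures as your replicates. If the media coincide on that comparison, carbon source has changed at most the sensitivity or output. A reproducibly wider distribution at the same median and growth phase, or a distinct dim population persisting at saturating signal in one medium, would support a real difference in uniformity.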